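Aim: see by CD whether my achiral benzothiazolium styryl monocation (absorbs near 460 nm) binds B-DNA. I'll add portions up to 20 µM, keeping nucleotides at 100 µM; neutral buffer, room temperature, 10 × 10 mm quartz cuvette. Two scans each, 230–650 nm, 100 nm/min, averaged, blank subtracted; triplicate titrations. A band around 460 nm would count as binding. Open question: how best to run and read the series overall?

Let's compare sample and blank. Neither DNA nor free achiral dye has CD at 460 nm, so a band there needs dye in a chiral environment. Cell birefringence cancels if we keep the same cuvette and orientation.

What doesn't cancel is the dye's absorption. Assuming roughly 30,000 to 60,000 per molar per centimetre, we reach an absorbance of 0.6 to 1.2, while DNA contributes about 0.7 at 260 nm. Trouble generally starts near 2, so we should have enough light.

Our sample could also contain dye stacked along the DNA. That is plausible near the final ratio of 0.2, but it still represents binding and only complicates assigning the mode.

We can run this as planned. We record buffer, DNA alone and 20 µM dye alone, then add dye in roughly 2 to 4 µM steps, holding DNA constant, mixing and equilibrating away from bright light while watching absorbance and detector voltage. A reproducible band that grows near 460 nm shows binding. A strong positive band at low loading suggests groove binding, a weak one is compatible with intercalation, and a couplet suggests stacked dyes. Ultraviolet changes mix dye and DNA contributions, and an absent band would not exclude binding.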